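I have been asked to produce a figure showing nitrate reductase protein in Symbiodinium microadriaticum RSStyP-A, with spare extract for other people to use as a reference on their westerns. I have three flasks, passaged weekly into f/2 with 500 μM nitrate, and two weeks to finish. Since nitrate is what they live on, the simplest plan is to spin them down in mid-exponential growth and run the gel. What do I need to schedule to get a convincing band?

The main thing to schedule is the treatment before harvest. On this passage routine, RSStyP-A gives weak, variable or missing nitrate reductase (NR) bands even while dividing exponentially. An empty lane wouldn't tell me that my technique was bad or that the cells had stopped using nitrate, and I could waste both weeks adjusting a sound blot. Starvation followed by nitrate gives a reproducible band in this strain, so I don't need a pilot comparison.

On Monday morning I'll pellet cells from each flask, rinse them in nitrogen-free f/2 and resuspend them in the same medium. They will stay there for four days.

On Friday morning I'll add nitrate to 500 μM and set the light to 150 μmol photons per square metre per second. No ammonium goes in. In Breviolum minutum, darkness weakens the signal, and supplying half the nitrogen as ammonium leaves NR near uninduced levels, so I'll avoid both here too.

I'll harvest three hours and six hours after the addition, which means noon and three o'clock if I start at nine. The cells will remain in nitrate until I spin and freeze them, since B. minutum loses the band within six hours of nitrate removal.

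The following week I'll extract, measure protein and load equal amounts, with purified plant NR in its own lane and cytochrome f as the loading control. I'm looking for a band near 110 kDa. If either control fails, I'll troubleshoot the assay, because scarce algal NR can't account for that.

The legend must say that the cells were starved and refed, as their band won't represent everyday abundance. That would need untreated cells, and a normal assimilation rate would need isotope incorporation without starvation. My job is a visible band and a reference extract, so I'll make up the nitrogen-free medium today.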